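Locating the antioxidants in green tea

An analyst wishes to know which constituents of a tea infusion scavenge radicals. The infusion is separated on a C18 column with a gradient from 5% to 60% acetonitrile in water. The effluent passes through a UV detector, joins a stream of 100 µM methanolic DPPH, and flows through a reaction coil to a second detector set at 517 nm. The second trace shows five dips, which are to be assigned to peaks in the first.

When DPPH is injected with a sample and travels through the column in a water-rich gradient, the separation consumes radical, and millimolar concentrations are needed. Here the reagent joins the flow after the column, so that requirement does not apply and the ordinary concentration can stay.

Proceed in the standard way. Run a solvent blank to establish the baseline at 517 nm. Subtract the transit time between the detectors from the time of each dip, and match it to the corresponding UV peak. Confirm the identities of these scavengers with authentic standards.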